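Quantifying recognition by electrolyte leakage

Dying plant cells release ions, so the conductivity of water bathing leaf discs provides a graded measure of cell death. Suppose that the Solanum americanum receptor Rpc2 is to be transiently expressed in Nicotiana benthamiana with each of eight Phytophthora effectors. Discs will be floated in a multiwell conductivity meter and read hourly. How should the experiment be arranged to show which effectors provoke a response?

The choice of host and helper matters most. In wild-type leaves, Rpc2 activates the resident NRC helpers and kills without an effector, so every Rpc2 treatment will leak. Subtracting a baseline cannot recover a response from tissue that is already dead, and exchanging 35S for the SaNRC4a promoter does not stop the killing.

Use nrc2/3/4 knockout plants, and co-deliver Rpc2, 35S-driven S. americanum NRC2 and one effector at an OD600 of 0.2. This combination gives effector-dependent death without visible background. Supplying N. benthamiana NRC2 instead brings the unwanted death back.

Cut discs before the tissue collapses, and leave matching patches intact for scoring at three days. Include empty vector, and Rpc2 plus helper without effector, to establish the conductivity baseline. Retest any effector that raises leakage with an unrelated sensor and the same helper.

Because this arrangement may miss some recognized effectors, also co-express Rpc2 and each candidate in susceptible S. americanum SP2271 at OD600 0.5, scoring at five days. Call recognition where the response requires both Rpc2 and the effector.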